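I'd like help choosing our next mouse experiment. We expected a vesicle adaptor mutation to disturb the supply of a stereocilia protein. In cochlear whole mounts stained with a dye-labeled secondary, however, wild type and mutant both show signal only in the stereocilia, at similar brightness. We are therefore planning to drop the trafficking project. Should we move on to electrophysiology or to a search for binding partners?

Keep trafficking open for one more experiment. Your stain detects nothing in wild-type cell bodies, so it cannot show depletion there, and reduced delivery could still label stereocilia. Restain using a biotinylated secondary, avidin-biotin-peroxidase complex and then fluorescent tyramide. Establish wild-type cell-body signal above background and below plateau, and develop mutants identically, alongside target-deficient and no-primary controls. Retain the existing stain for stereocilia. Weaker mutant cell bodies would justify pursuing protein supply or stability. If specific signal is visible and similar in both genotypes, moving on to electrophysiology is better founded.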